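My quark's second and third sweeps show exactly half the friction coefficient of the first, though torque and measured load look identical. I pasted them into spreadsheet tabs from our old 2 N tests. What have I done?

Most likely those two tabs are still dividing by the old 2 N load. If you ran the quark at 1 N, that gives exactly half the true coefficient, even with the correct measured load sitting in the next column.

Click a friction coefficient cell in each tab and compare the formulas, looking for a typed 2 or a reference to an old load cell. Point them all at the measured load and fill down. If the load references are already right, look for a different lever arm or geometry factor, such as a diameter in place of a radius.

Check one row from each sweep, including the first, against the instrument's own coefficient or a hand calculation. With torque and load agreeing, you shouldn't need to rerun anything. Save a blank corrected template for next time.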